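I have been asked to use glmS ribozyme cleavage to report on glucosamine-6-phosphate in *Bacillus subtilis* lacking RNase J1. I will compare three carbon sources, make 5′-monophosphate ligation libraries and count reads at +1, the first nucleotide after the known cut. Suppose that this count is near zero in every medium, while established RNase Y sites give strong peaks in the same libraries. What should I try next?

The obvious worry is failed ligation, but the RNase Y peaks would dispose of that.

What I should question is relying on a single chemical mark to count a product that may not bear it. A detector tuned to one version of something returns zero for the others, however well its controls work. Ecologists meet this with the symbiont Richelia, which they count by orange fluorescence. In certain diatoms it glows red and goes uncounted, even while orange ones in other hosts show up perfectly.

RNase Y products are my orange cells, since they carry monophosphates. The ribozyme leaves a hydroxyl, so I could wrongly decide that it never fires and that the metabolite is scarce.

There is also something I couldn't deduce from that reasoning. In this mutant, an unidentified activity removes two nucleotides from the hydroxyl end and exposes a monophosphate, giving a clear peak at +3. I'll look there first, and inspect the next few positions for further trimming. The fraction trimmed isn't established, so I can't treat that peak's height as a calibrated measure of cleavage. To compare media, I'll treat aliquots with kinase before ligation, which should recover +1 too, and count original and trimmed ends together, normalized to local RNA abundance.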